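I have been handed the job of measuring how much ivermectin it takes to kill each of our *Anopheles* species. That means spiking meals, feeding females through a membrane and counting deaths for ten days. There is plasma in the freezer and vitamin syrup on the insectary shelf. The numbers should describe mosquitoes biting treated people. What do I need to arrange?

I need fresh whole blood first. Plasma would understate killing in *An. dirus* and overstate it in *An. minimus* at the same concentration, so I couldn't even guess the direction for another species. My controls would look normal regardless.

I also need emergence dates, because prolonged vitamins can push the LC50 up. I'll supply 5% multivitamin syrup with 5% sucrose for the first 48 hours, then just 10% sucrose. That should avoid most of the shift. Better control survival is less certain, so I'll check both against sucrose-only siblings.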